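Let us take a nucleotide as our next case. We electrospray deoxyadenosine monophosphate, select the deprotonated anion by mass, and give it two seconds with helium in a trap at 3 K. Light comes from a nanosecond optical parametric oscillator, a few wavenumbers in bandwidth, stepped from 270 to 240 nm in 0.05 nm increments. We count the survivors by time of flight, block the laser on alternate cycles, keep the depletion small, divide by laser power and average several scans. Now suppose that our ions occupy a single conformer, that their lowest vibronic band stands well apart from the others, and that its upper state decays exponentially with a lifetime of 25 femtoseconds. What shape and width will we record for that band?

We will record an essentially Lorentzian band with a full width at half maximum of about 210 cm⁻¹, which is roughly 1.4 nm near 260 nm. The shape follows because an exponential decay in time transforms into a Lorentzian in frequency. Its width in wavenumbers is 1/(2πcτ), and putting in τ = 25 fs gives 212 cm⁻¹.

We might wonder whether the laser contributes, since what we measure is the molecular line convolved with the spectrum of the light. To set the width, however, the laser would need a bandwidth comparable to the line's, and a few wavenumbers is some fifty times smaller. It adds a percent or two at most. Our 0.05 nm steps are about 7 cm⁻¹ each, so we place nearly thirty points across the width. At 3 K, the rotational envelope of so heavy an ion spans only a wavenumber or so, and hot bands are negligible. With one conformer, an isolated band and depletion too small to saturate, the width we measure belongs to the molecule, and we can read the 25 fs lifetime back from it.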